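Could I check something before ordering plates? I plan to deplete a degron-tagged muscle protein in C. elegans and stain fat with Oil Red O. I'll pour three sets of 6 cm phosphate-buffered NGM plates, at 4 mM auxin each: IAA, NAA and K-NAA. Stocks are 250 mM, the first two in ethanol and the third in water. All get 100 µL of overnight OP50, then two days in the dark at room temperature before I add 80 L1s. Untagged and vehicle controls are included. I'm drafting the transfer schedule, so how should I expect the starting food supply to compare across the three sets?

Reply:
Your plates get equal inocula, but the food available to the L1s depends on two days of bacterial growth, so the question is whether OP50 experiences the three media alike. Light damage to IAA should be minor because you keep them dark. Ethanol differs, at 1.6% in the IAA and NAA sets and none with K-NAA, but that alone should slow E. coli only modestly, and some will evaporate.

It would be natural to treat NAA and K-NAA as identical once they are in buffered agar. However, standard NGM contains about 25 mM phosphate at pH 6, where only roughly 3 to 5 mM is in the basic form that can accept protons. That copes with 1 mM auxin, but 4 mM free acid uses up much of it. I would estimate that your IAA and NAA plates start around pH 5.2 to 5.6, while the potassium salt leaves the pH near 6.

OP50 can tolerate that acidity by itself. The difficulty is that lower pH also leaves more auxin uncharged, allowing it to enter bacteria and acidify their cytoplasm. With a pKa near 4.75, IAA would be roughly a fifth uncharged at pH 5.4. NAA, near 4.2, would be about 6% uncharged, against under 2% on the K-NAA plates. NAA is more lipophilic, which could narrow its gap with IAA. Two days might let slower lawns catch up as peptone metabolism raises the pH, but at room temperature I would not rely on that.

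I would draft the schedule expecting the most food on K-NAA, probably somewhat less on NAA, and the least on IAA. I am fairly confident about K-NAA exceeding IAA, and less sure where NAA falls. Because thinner lawns risk changing fat staining, and vehicle plates will not reproduce them, make one adjustment: seed every set with equal amounts of concentrated, already grown OP50. You can then use a common transfer schedule.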